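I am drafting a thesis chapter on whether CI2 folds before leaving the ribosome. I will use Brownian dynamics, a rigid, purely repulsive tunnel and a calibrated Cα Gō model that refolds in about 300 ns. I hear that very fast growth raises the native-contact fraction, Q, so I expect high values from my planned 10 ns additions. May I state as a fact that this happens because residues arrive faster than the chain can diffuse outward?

The usual shortcut is to accelerate synthesis and treat the resulting Q as a lower bound, which fails because growth this fast creates excess contacts. You can state that effect firmly. Crowding, however, is only a possible explanation. The insertion step itself might compress the chain or leave it unrelaxed near the growth site. A longer interval would relieve either problem, so seeing Q fall with slower growth would not tell you which was responsible.

Fortunately, your question about folding does not depend on settling the cause. For your setup, 100 ns per residue is slow enough, and going to 1,000 ns makes essentially no difference.

Suitable wording would be: "Overly rapid elongation artificially increases native contacts during synthesis, possibly through crowding or through compression or incomplete relaxation at insertion. We therefore use 100 ns per residue, which avoids the excess whichever mechanism operates."

Change your production interval to 100 ns, draw your conclusions about folding from those runs, and present crowding in the chapter as one possibility.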